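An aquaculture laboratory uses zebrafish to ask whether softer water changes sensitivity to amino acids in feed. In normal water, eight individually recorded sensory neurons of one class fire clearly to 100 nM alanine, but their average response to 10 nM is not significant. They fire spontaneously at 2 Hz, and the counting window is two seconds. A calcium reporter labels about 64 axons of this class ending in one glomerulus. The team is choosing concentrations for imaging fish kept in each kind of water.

**1. Do the recordings justify leaving out 10 nM?**

No. They only limit how large the response could be. Less than one extra spike per presentation is hard to see in eight cells, but imaging collects that increment from 64 axons at once in each fish.

To judge the gain, first choose a rate increase, Δr, consistent with both the confidence interval at 10 nM and the dose-response curve. Suppose it is 0.3 Hz. Next measure the trial-to-trial standard deviation, σ, or approximate it from baseline rate r and window T as √(r/T), here 1 Hz. Finally calculate d′ = Δr√N/σ. This gives 0.3 for a single neuron and 2.4 for 64. With high convergence and clear firing at 100 nM, a modest terminal signal at 10 nM is a sensible prediction.

**2. How should the team look for that signal?**

They should treat all the glomerulus's labeled terminals as one region and average ΔF/F over repeated presentations within each fish. The series should include blank water and concentrations on both sides of 10 nM. A credible response exceeds the blank, increases with concentration and ideally also appears in the postsynaptic mitral cells.

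The calculated d′ is a ceiling. Correlated activity, patchy labeling and optical noise all lower it, and a stimulus far below threshold will remain invisible. Support for the advantage is slim and comes from flies, so this series must establish whether it holds in these fish.

**3. If soft water changes the signal, has receptor sensitivity changed?**

That does not follow from imaging alone. Terminal calcium also depends on presynaptic inhibition, synapse number and local calcium handling, and it can even stay constant when firing falls. The team should obtain spike dose-response curves for both water conditions. Matching shifts support altered sensitivity, while disagreement calls for examining those terminal mechanisms first.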